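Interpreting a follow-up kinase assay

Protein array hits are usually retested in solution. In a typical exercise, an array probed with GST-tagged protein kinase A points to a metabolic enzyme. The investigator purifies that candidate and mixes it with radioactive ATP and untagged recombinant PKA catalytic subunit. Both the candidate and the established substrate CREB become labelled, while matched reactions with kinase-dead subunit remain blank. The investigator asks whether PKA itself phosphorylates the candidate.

Accept the result as direct phosphorylation in vitro, and measure its efficiency in the usual way. Run a dilution series of PKA against equimolar candidate and CREB, holding incubation and exposure constant. Choose points where incorporation is proportional to enzyme, correct both bands for background, and express the candidate's signal as a fraction of CREB's.

Had the array been the only evidence, the conclusion would have had to wait. A GST-kinase preparation sometimes modifies a protein that the kinase alone leaves untouched, despite behaving normally on a familiar substrate. An inactive mutant does not expose this, because it abolishes both kinds of activity. The remedy in that case is to remove or replace GST and retest the two substrates together.

The solution assay, however, used untagged catalytic subunit. GST cannot account for that labelling, so cleaving the array enzyme would add nothing to the claim. The standard controls support the assignment, although showing that PKA regulates this metabolic enzyme in living cells requires further evidence.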